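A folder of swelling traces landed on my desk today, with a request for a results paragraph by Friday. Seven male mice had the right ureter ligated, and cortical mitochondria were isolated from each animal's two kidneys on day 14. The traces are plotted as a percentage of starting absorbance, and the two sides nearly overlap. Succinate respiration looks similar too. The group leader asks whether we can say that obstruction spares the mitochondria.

Every kidney in this folder came from a mouse with a tied ureter. The left ones spent two weeks doing extra filtration and sharing blood with an injured organ, so I have nothing that shows what normal looks like. By then, contralateral succinate respiration can be down by something like half. That figure rests on little evidence, but such a loss would overturn our conclusion.

What we measured is (obstructed − sham) − (contralateral − sham). It comes out near zero whether both terms are tiny or both are large and alike. Friday's paragraph must say that we detected no difference between kidneys and cannot tell an absent effect from a bilateral one.

Meanwhile, I can retrieve the raw 520 nm readings and show them beside (initial − final)/initial. The percentage plots discard the baseline, and mitochondria that start out swollen may barely respond to calcium.

An actual answer needs a fresh cohort with sham operations done alongside the ligations. Adding shams alone now would confound surgery with batch. I will prepare the three kidney groups together, match their protein concentrations, and put confidence intervals on all three contrasts, with sides paired by mouse. For each endpoint, the left kidney earns the label "normal" only if its interval against sham excludes a meaningful change.

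I want both pyruvate plus malate and succinate plus rotenone, because reassuring pyruvate rates, or a steady membrane potential, can coexist with other defects. Low absorbance might reflect purity, so I will test for permeability transition with EGTA and cyclosporin A. I will compare recovery as well, without treating similar yields as proof of health.

Even if both sides fall below sham, I will not have shown equal damage, swelling in the living mouse or a mechanism.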